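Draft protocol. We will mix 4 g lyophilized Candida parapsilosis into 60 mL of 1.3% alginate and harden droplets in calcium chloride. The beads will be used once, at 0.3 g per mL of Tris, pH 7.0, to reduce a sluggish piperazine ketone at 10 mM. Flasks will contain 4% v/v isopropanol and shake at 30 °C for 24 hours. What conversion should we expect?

Comments. Running short of reducing power is unlikely, as isopropanol is in roughly fiftyfold excess.

The hardening bath, though, is treated as inert. Anything built into a catalyst's surroundings may change its working rate, and slow substrates expose the change. Here, expect calcium beads to give partial conversion, possibly very little, which could be mistaken for the yeast's limit.

No exact figure is predictable, but fresh zinc beads can take such ketones substantially further, even after a long cure. Support of the zinc-containing reductase is one untested explanation. Their poorer durability matters only on reuse, so amend the draft as follows.

1. Drip half the slurry into chilled 2% w/v zinc chloride, and half into calcium chloride as a reference.
2. Cure for 12 hours, then wash three times with 50 mM Tris, pH 7.5.
3. Measure conversion at 2, 4, 8 and 24 hours.
4. Proceed with zinc if its lead and enantiomeric excess are confirmed.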